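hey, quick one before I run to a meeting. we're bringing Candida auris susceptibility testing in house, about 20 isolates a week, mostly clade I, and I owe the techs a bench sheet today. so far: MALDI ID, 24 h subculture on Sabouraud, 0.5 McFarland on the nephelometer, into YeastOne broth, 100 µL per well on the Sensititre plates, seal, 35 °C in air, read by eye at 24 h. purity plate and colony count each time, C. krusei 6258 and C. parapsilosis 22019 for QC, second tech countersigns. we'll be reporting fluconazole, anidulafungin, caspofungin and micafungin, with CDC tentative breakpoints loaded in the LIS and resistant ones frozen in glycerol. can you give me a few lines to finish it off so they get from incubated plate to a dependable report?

Your setup covers identity, inoculum and purity, and 24 hours is normally enough provided the growth well has turned. Clade I is usually fluconazole resistant, so high values there are expected, and it clumps less than some other clades, which makes inoculum error a smaller worry.

The main risk is in the caspofungin row. At high concentrations, C. auris can respond to wall damage by making extra chitin and continuing to grow. Those cells reduce the indicator, so wells can turn pink above the true endpoint, or blur it entirely, without any resistance mutation. Your QC strains can pass and both readers can agree while the LIS calls false resistance to a first-line class. Anidulafungin and micafungin are much less affected.

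I am confident this risk warrants two precautions, a rule for reading regrowth and a hold on caspofungin-only resistance. For the sheet, I would write: "Read at 24 hours if the growth control is pink; otherwise reincubate and recheck according to the kit insert. Accept results only if purity, colony count and QC pass. Record the MIC as the lowest concentration showing substantial inhibition, meaning the first blue or purple well, following the insert. If caspofungin wells turn pink again above inhibited wells, record the lower endpoint and note paradoxical growth. Repeat plates with isolated skipped wells. Using CDC tentative breakpoints, flag resistance at or above 32 µg/mL for fluconazole, 4 for anidulafungin, 4 for micafungin and 2 for caspofungin. If caspofungin is the only resistant echinocandin, or has no clear endpoint, withhold its result, block automatic LIS release and refer the isolate for FKS1 sequencing or reference testing. Release the other drugs meanwhile. If anidulafungin or micafungin is resistant, report it and notify the clinical team promptly. Have the second tech countersign, state that breakpoints are tentative, and freeze resistant or referred isolates."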